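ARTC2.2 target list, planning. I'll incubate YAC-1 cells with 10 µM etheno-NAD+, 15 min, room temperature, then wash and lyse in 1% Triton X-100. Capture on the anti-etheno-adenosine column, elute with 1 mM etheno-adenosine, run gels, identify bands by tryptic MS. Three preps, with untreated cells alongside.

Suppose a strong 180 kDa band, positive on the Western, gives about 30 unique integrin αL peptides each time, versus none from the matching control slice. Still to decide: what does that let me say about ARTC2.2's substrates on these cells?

Let's follow the label. Etheno-NAD+ stays outside intact cells, where ARTC2.2 transfers etheno-ADP-ribose onto arginines of nearby surface proteins. We wash before lysis, which removes the donor and leaves little opportunity for labelling in the extract. We then capture through the tag and elute by competition. With about 30 unique peptides in every prep and none in the control slice, we can be confident that αL is present and that its recovery depends on labelling.

Could αL just be a passenger? Triton preserves its pairing with β2, so a tag on β2 alone could bring both chains down. But the SDS gel separates them, and β2 runs near 95 kDa. Taking our Western to be the anti-etheno-adenosine blot, the signal at 180 kDa means that something of αL's size carries the tag itself. For the passenger explanation to hold, we would need unmodified αL plus a different labelled protein in the same position. CD45 could run nearby, so we should look at the other identifications in the slice. Still, a strong band with reproducibly deep αL coverage makes labelled αL much the simpler reading.

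We should also ask whether another enzyme attached the tag. That would need a second substantial surface transferase activity, and ARTC2.2 is the established one on these mouse lymphoma cells. NAD-cleaving enzymes such as CD38 mainly consume the donor and are unlikely to produce a strong, selective covalent signal.

So we can list integrin αL, the CD11a chain of LFA-1, as an ARTC2.2 substrate on YAC-1 cells under these conditions, and a prominent one among those recovered. We have not established the modified arginines, the fraction modified, any functional effect, or whether β2 is also labelled. A tagged αL peptide would give us direct site evidence, but the target assignment is already well supported.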